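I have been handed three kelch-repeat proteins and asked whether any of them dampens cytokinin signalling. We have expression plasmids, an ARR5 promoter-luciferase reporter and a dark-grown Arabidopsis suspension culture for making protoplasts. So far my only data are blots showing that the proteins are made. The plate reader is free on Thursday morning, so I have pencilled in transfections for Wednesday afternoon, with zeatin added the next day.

Before I can measure inhibition, I need a sizeable response, and that schedule would lose most of it. Overnight, basal luciferase builds up and appears to mask induction. I will transfect early and read the same day.

ARR5 alone also responds weakly, sometimes adding under a tenth to the integrated light. Co-expressing the B-type regulator ARR2 should enlarge the hormone-specific signal roughly seven- to thirtyfold.

Each 200,000 protoplasts will therefore get 3 µg reporter, 1 µg ARR2 and 1–2 µg candidate, with total DNA equalised and five replicates. My controls will be reporter alone, ARR2 without candidate, candidates without ARR2, and ARR2 with wild-type or non-phosphorylatable ARR22.

At hour six I will split each sample, add 200 µM D-luciferin and read every five minutes at 25 °C. At hour seven, one well gets 1 µM trans-zeatin and its partner gets mock. Readings end at hour seventeen.

My response, S, is the post-treatment area under the zeatin curve minus the mock area. Inhibition is 1 − S(ARR2 plus candidate)/S(ARR2). I should also titrate ARR22, since excess ARR2 might hide a weak inhibitor.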